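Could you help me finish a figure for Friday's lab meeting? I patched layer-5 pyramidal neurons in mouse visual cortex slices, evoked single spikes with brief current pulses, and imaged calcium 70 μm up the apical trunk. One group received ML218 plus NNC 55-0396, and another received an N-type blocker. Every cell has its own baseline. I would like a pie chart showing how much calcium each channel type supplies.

A quick pie chart could exaggerate T-type entry and give N-type channels a negative slice. Your cocktail can shrink the dendritic spike, while N-type block can widen it by reducing BK potassium channel activation. Both alter influx through other channels.

Labs report mixed results, so check by imaging voltage at 70 μm under each treatment. If the spike shrinks, leave that share unresolved. If it widens early or calcium rises, block BK with 1 μM iberiotoxin, then add the blocker. Calculate 1 − both/iberiotoxin from the calcium signals, noting that this describes the broadened spike.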